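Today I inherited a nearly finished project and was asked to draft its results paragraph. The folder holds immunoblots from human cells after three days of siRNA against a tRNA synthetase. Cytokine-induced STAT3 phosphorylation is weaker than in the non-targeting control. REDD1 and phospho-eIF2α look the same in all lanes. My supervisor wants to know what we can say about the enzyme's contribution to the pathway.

I am tempted to write that translation was largely preserved, but nothing here measures a rate. Synthesis and degradation can both adjust over days, and these markers can miss the loss of well over half of protein production. For now I can say only that the markers were unchanged and synthesis was not measured. I cannot even call a severe defect unlikely.

I need a day-three, two-hour [³⁵S]methionine/cysteine pulse in replete medium with serum. Wells given 100 µM cycloheximide half an hour earlier will define background. From acid-precipitable counts per cell, I will compute (siRNA − background)/(non-targeting − background). A second, similarly depleted synthetase gets its own measurement, because knockdown depth will not tell me its effect.

If incorporation is down, I will hold cells for three days at cycloheximide doses spanning that deficit, with fresh drug and medium daily, and repeat with lactimidomycin. Then I will add cytokine and record total STAT3 and its phosphorylated fraction. Similar weakening would make slow translation a plausible explanation. Without it, I still have to distinguish a lost regulator from a separate function of the enzyme.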